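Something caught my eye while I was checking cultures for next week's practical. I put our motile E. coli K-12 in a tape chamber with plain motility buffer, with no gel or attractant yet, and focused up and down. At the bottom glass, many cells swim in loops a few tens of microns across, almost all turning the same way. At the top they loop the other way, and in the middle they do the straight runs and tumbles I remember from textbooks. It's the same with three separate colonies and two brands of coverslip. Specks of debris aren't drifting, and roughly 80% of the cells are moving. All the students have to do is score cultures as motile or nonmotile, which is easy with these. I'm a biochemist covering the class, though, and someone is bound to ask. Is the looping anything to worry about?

The looping is completely normal, and your cultures are fine for the practical. E. coli swims in circles whenever it is close to a smooth surface. When someone asks, you can explain it in three steps:

1. The flagellar bundle spins one way to push the cell along, while the cell body spins the other way.
2. Near glass, drag is greater on the side facing the surface, so the body and bundle are pushed sideways in opposite directions. This steers the cell into a circle, clockwise as seen from the liquid looking towards the glass.
3. Cells at the top do the same thing upside down, so their loops look reversed to you. In the middle there is no nearby wall, and you get the textbook runs and tumbles.

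For scoring, have students focus near the glass first, because swimmers linger there and stay in focus. Tell them that travelling in either loops or runs counts as motile, whereas jiggling on the spot is Brownian motion and everything sliding in one direction is flow. A known nonmotile strain alongside makes the distinction obvious, and anyone who finishes early can try to spot the reversal between top and bottom.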